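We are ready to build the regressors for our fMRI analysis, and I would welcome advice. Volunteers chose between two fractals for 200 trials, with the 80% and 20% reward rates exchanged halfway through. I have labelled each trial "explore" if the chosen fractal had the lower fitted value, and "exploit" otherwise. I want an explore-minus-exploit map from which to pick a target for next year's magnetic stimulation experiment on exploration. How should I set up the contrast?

Check the labels first, because your target depends on them. In the second half, most "explore" trials will probably be choices of the previously preferred fractal. Habit produces exactly those choices, so you could end up stimulating a region involved in repetition. Dropping trials until the values cross will not rescue the map, as habit may take dozens more trials to fade.

Begin by finding each volunteer's first-half favourite, called old, and extracting pre-choice values, Q. For the second half, work out how often they chose old when it was valued lower, and how often they chose new when that was valued lower. Record the number of eligible trials for each. Choices of new go against habit, but will be scarce and may just show rapid relearning.

Then score lower-value choices during the first-half plateau, when habit supports the better fractal. Generally random choosers should score high in both halves. Returning to old only after the exchange, especially through repeated losses, points towards habit or slow relearning.

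Now fit all 200 trials with P(old) = logistic(βΔQ + κΔH), where each difference is old minus new. Each fractal's trace begins at zero and follows H ← H + η(c − H), with c equal to 1 when chosen and 0 otherwise. Leave η free to capture slow habits. Low β indicates randomness and high κ indicates habit. Compare hierarchical versions letting β, κ or learning rates vary, using cross-validation.

This approach is not a validated correction, so simulate volunteers who differ only in κ, then only in β, on your schedule, and see whether the whole analysis separates them.

Finally, give plateau lower-value choices, post-reversal lower-value choices of old, and those of new their own regressors, and include value and trace differences as covariates. The plateau contrast is your cleaner guide to a target, provided it has enough trials. If the simulations are indistinguishable, describe the map as showing lower-value choice, give both readings, and treat any target as provisional.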